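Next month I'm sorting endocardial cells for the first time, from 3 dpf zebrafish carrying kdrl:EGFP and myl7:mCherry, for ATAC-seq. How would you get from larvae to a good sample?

Isolate hearts first, because kdrl:EGFP labels all endothelium and a whole-larva sort would be mostly vessels.

1. Start with 300 to 500 anesthetized larvae per replicate. Expect at best a few thousand cells, and measure your yield in a pilot.
2. Disrupt batches in cold L-15 with 10% serum through a 19 gauge needle, checking every few passes for released hearts.
3. Filter through 100 micron mesh, catch hearts on 40 micron mesh, and pick them by mCherry. Coat tips and tubes with BSA, since hearts stick.
4. Rinse out the serum and digest in TrypLE at about 30°C for 15 to 30 minutes, pipetting every five. Try Liberase if clumps persist.
5. Quench with serum, strain and add DAPI. Omit DNase, since carryover can damage libraries.
6. Sort live GFP-positive, mCherry-negative singlets through a 100 micron nozzle, setting gates with nonfluorescent and single-color controls.
7. Spin at 500 g for five minutes at 4°C, marking where the invisible pellet will be. Proceed immediately to low-input Omni-ATAC, tagmenting in about 10 microliters for 30 minutes at 37°C, and choose the PCR cycle number by qPCR.

Aim for three independent replicates with matched cell numbers and viability near 90%. Collect the mCherry-only cells too, as myocardium makes a useful specificity control.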